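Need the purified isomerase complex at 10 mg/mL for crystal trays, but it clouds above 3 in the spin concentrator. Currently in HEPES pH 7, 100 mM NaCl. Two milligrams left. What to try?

My first try would be 300 mM NaCl with 5% glycerol, concentrating in short spins. Low salt may be limiting solubility, and protein at the membrane gets far more concentrated than the bulk.

1. Spin down the cloudy material and measure the supernatant. Test a little of the pellet in high salt, since clearing suggests reversible association and recoverable protein. If it clears on warming alone, concentrate at room temperature.
2. Spend about 100 µg on a buffer screen. Set up 1 µL drops with 300 or 500 mM NaCl, pH 6 or 8, 5% glycerol, or 50 mM each of arginine and glutamate. Let them shrink over a concentrated salt reservoir and see which stay clear. Aim at least one pH unit from the pI, include any known ligand, and omit reductant if the complex is disulfide linked.
3. Test the winner on 200 µg before committing the rest. Spin for 3 to 5 minutes at a time at about 2,000 g, mixing between spins, and check by gel filtration that the complex survives.

If it still stalls, set trays at 2.5 to 3 mg/mL with 2:1 protein to reservoir drops. Poorly soluble proteins often crystallize at that concentration, and 96 drops with 200 nL of protein use under 60 µg, so one plate is worth setting now.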